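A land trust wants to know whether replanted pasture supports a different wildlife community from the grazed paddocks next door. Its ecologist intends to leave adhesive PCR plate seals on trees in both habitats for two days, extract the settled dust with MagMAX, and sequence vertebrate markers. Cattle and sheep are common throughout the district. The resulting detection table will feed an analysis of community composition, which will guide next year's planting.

Replace the seals and kit with dry sterile cotton gauze and DNeasy Blood & Tissue before anyone goes into the field.

Question 1. Why does this matter more than the choice of statistics?

No analysis can restore species lost at the bench. Seals catch dust, but their extracts tend to amplify as several bands of the wrong lengths. Switching kits, altering lysis time or removing inhibitors is unlikely to rescue them.

Question 2. Would greased gauze, or cotton with the existing kit, be an adequate compromise?

Probably not, because either could shorten the species list by half or more. Cotton's benefit depends strongly on extraction. Lyse each whole piece for one hour without bead beating, then elute twice with 50 µL. Support for this choice is still narrow, and a local pilot with matched collector sizes would test it.

Question 3. How should the habitats then be compared?

Use equal effort, ideally more than twelve collectors per site, and inspect accumulation curves before comparing wild taxa. Tally livestock separately, since even poor workflows find them. An undetected species may still be present.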